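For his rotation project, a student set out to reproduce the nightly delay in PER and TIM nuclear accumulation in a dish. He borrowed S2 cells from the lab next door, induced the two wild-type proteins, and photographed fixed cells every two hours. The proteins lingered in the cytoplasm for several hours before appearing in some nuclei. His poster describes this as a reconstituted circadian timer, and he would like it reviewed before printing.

A lag in nuclear accumulation includes the time spent waiting for transport, and PER and TIM depend on importin α1 for that transport. Its supply appears to differ among S2 sublines, whereas raising it in flies does not seem to alter period. This delay could therefore belong to the borrowed cells.

The missing experiment is to co-transfect PER and TIM with constitutively expressed full-length importin α1, alongside an empty-vector control. After two days, give a 30-minute heat shock at 37°C. Keep the two-hourly samples through eight hours and add zero, one and three hours. Classify at least 100 cells per condition blind as nuclear, uniform or cytoplasmic, and immunoblot for endogenous importin α1.

If supplementation brings entry forward, the poster should say that import capacity contributes to the lag. Until then, it should drop the timer claim and mention low importin as a possibility, though one with limited evidence. Efficiently importing cells can also wait five or six hours, so a true timing step remains possible and needs confirming in pacemaker neurons.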